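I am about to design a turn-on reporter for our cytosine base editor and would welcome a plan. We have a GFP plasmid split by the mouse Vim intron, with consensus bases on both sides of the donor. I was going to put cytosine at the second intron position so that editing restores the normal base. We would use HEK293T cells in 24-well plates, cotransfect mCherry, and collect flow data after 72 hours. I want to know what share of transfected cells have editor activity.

This plasmid remains fluorescent in HEK293T cells when either donor base is substituted on its own. Your proposed reporter would therefore be on before the editor arrived. Start with two changes and let editing remove one.

1. Keep your cytosine at position two and also replace position one. There are three possible replacements, so make all three. Cytosine editing can restore position two, leaving a tolerated single mutant. If you choose adenine at position one, the same construct can also report adenine editing.

2. Leave the consensus flanks intact. The on state depends on them, and altering both flanks can silence even a normal donor. Confirm that your guide matches each candidate and puts the target cytosine in the editing window.

3. Clone the expected edited product for each candidate. Also clone the variants that editing of nearby cytosines would create, paying particular attention to the neighboring exon, where a bystander edit can destroy fluorescence.

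4. Transfect every construct separately in triplicate with mCherry and no editor. Add the unmodified parent and an mCherry-only control.

5. At 72 hours, record GFP percentage and intensity within the mCherry-positive population, and confirm that the parent is bright. You need both halves of each pair measured, since darkness is not established for all double mutants and it is unsettled whether single mutants reach parental brightness.

6. Retain pairs with an off state at background and a strong on state, favoring those whose likely bystander products stay fluorescent. If the double mutants also appear green, inspect the gating and check for fluorescence that arises without splicing.

Take the best-separated pair forward. Transfect its double mutant with editor and guide, run a no-editor well beside it, and report the green share of mCherry-positive cells as your readout of editor activity.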